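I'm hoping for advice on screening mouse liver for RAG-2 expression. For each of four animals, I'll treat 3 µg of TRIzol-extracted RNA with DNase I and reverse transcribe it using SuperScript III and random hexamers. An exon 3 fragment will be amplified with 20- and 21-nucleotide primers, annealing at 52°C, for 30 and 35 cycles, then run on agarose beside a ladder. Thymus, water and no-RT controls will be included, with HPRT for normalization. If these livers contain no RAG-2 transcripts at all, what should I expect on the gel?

With no RAG-2 transcripts, the obvious expectation is that all four liver lanes will lack a band of the predicted size at both 30 and 35 cycles. Thymus should give a clear RAG-2 band, and HPRT should amplify from both liver and thymus cDNA, showing that the RNA and reverse transcription were sound. The water and no-RT lanes should have no product of that size.

What could undo this is genomic DNA. Both primers sit within one exon, so the gene would give exactly the same product as its transcript, and TRIzol preparations often carry a little DNA. To mislead you, though, enough would have to survive DNase I to amplify, and it would also have to escape notice in the matching no-RT reaction, which receives the same RNA. A working digestion normally leaves too little to see, and an incomplete one would show up in that control.

You may see a faint, fuzzy primer-dimer band at roughly 40 to 50 bp, especially after 35 cycles at 52°C. The ladder and thymus product will make it easy to distinguish from the real fragment.

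The straightforward expectation therefore holds. You should see RAG-2 in thymus only, HPRT in every reverse-transcribed tissue sample, and no specific product in the negative controls, which you would report as RAG-2 being undetectable in liver at up to 35 cycles.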